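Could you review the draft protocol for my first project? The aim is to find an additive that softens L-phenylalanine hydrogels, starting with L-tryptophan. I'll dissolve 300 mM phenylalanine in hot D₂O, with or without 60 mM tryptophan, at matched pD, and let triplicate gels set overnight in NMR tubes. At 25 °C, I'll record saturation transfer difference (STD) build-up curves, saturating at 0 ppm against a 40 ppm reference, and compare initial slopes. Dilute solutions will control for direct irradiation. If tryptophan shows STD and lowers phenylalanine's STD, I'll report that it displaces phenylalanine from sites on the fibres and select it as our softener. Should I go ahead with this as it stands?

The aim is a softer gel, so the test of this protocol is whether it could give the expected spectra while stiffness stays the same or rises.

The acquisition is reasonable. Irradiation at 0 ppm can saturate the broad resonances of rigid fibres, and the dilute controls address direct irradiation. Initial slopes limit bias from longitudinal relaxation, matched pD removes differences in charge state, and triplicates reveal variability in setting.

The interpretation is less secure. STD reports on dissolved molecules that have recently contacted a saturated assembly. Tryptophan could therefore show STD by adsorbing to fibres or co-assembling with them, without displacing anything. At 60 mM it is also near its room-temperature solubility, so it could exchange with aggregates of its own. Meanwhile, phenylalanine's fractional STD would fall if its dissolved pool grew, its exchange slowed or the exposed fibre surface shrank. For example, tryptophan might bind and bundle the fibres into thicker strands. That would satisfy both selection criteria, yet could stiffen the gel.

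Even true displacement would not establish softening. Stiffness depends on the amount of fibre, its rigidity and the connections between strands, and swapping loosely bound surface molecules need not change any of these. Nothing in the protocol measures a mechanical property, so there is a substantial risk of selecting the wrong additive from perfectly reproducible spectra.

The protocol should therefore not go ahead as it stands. The missing information is where each amino acid ends up. These fibres form with tryptophan already present and have no fixed number of sites. If tryptophan joins them, there could be more solid than before, whereas keeping phenylalanine dissolved would leave less.

Rigid material is effectively invisible in a solution spectrum, so fully relaxed proton spectra against a coaxial standard will give both dissolved concentrations, and the solid amounts by difference. These can be recorded on the same tubes, with and without tryptophan. Missing tryptophan could have entered the fibres or crystallised separately, which calls for carbon-13 CP/MAS on the wet gels. Sharp peaks matching pure solid tryptophan would suggest its own crystals, while shifted or broadened peaks would support incorporation. STD without any rigid tryptophan signal would point towards surface contact.

The revised protocol should make these two measurements before assigning any mechanism to the STD slopes. Since composition alone does not fix stiffness, tryptophan should be called a softener only if it also lowers the storage modulus of matched gels.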